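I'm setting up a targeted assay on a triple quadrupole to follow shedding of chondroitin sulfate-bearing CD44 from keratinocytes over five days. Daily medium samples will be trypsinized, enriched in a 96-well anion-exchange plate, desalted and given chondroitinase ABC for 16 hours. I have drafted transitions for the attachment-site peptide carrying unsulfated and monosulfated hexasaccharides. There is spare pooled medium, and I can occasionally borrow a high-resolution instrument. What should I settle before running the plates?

Put a benzonase digestion ahead of the chondroitinase in every well. After desalting, allow two hours at 37 °C in 50 mM Tris-HCl, pH 8.0, supplemented with 2 mM MgCl2 and 1 mM CaCl2. Your plate captures nucleic acids too, and they can suppress the lyase until octasaccharides are the major remnant at 16 hours. Your transitions would never record them. If nucleic acids accumulate as cultures age, that loss could distort the time course.

Next, use a trial digest of the pool to decide about hyaluronan. Should nonsulfated oligosaccharides be prominent, identify them by fragmentation against hyaluronan and chondroitin standards. For confirmed hyaluronan, use Streptomyces hyaluronidase, which leaves chondroitin alone. Dose 20 µg of glycosaminoglycan with 300 mU each hour for four hours, followed by an overnight incubation. Competition from hyaluronan is plausible but less established.

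Then heat-inactivate, wash away the digestion products by ultrafiltration, and add chondroitinase last.

Before fixing the transitions, survey the pool at high resolution. Calculate candidates as the peptide mass plus 993.2809 + 379.1115n + 79.9568s Da, for n of zero to four added disaccharides and s sulfates, with and without sialic acid at 291.0954 Da. Build transitions from verified spectra, and keep octasaccharide channels as a warning of poor digestion. Targeted data cannot be searched later for forms you did not acquire.

Validate on early and late medium, each prepared with and without nuclease. The supporting evidence is narrow, and your nucleic acid load and enzyme dose will probably determine the effect. For each length, combine the signals from all charges, adducts and sulfate losses, and confirm that cleanup leaves mainly hexasaccharides.

Also examine m/z 458.06 in negative mode, which contains both singly charged monosulfated disaccharide and doubly charged disulfated tetrasaccharide. Start the plates once tetrasaccharides are below roughly 1% of released products and you detect nothing longer.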